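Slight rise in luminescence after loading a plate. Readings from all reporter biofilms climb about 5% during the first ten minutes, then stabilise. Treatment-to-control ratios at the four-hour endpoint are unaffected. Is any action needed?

No action is needed. A 5% rise that appears in every well and settles within ten minutes is most likely the plate warming to reader temperature, since both luciferase activity and cell metabolism respond to it. Handling can also mix in a little oxygen and briefly increase light output. With your four-hour ratios unaffected, you can use the data as they are.

If you later want to analyse the early kinetics, a few habits will help:

- Let the plate sit in the reader for 10 to 15 minutes before taking the baseline and dosing.
- If you normalise each well to its starting value, use the settled pretreatment readings, since the first read will be slightly low.
- Prewarm any additions and keep vehicle controls on the same plate, so that they share any drift.

For the endpoint assay, carry on with your current protocol.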